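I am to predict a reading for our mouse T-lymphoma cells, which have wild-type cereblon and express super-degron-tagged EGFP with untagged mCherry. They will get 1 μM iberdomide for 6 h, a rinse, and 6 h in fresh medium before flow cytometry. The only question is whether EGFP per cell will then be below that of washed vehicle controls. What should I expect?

Losing some cells in the rinse won't matter, since the measurement is per cell. I do notice a heavy dose followed by withdrawal, a combination in which suppression can outlast exposure, possibly because compound stays behind. For this reporter, 0.1–1 μM produces a gain at 3 h that recedes by 6 h, second wash or not. A 10 nM dose works nearly as quickly and gives stable recovery to around 70%.

So a relapse is likely here, but could it change my answer? Even without one, the signal would fall short of baseline, and a relapse only lowers it further. Nobody wants a recovery rate or the size of the gap. I will run the plan unchanged and expect EGFP below vehicle.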